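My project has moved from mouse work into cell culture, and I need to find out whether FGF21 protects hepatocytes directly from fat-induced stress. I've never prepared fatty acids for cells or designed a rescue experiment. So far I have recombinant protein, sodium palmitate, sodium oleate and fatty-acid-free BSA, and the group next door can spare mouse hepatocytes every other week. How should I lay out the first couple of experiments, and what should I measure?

I would use the first preparation to find a palmitate dose that causes moderate stress and confirm that the cells respond to FGF21, then attempt the rescue with the second.

1. Prepare the fat. Dissolve sodium palmitate at 100 mM in water at 70°C, then stir it while hot into 10% BSA in medium at 37°C to give 5 mM (about 3:1 fatty acid to BSA). Mix for an hour, filter and freeze in aliquots, remaking anything cloudy. Prepare oleate and a BSA-only control the same way.

2. Plate the cells. Use preparations above 85% viability, at about 200,000 cells per collagen-coated 12-well. After three to four hours, change to serum-free maintenance medium, and treat the next morning, before they dedifferentiate.

3. Find the dose. Try 0, 0.1, 0.25, 0.5 and 0.75 mM palmitate in triplicate, keeping BSA constant. Include 0.5 mM of 2:1 oleate to palmitate, which produces droplets with little injury. Aim for 20 to 30% death at 24 hours.

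4. Check responsiveness in parallel. Give 100 nM FGF21 for 10 to 15 minutes and blot for phospho-ERK, with EGF as a positive control.

5. Run the rescue. Compare BSA and palmitate, each with 0, 1, 10 and 100 nM FGF21, added an hour beforehand and left in. Palmitate plus 0.25 mM oleate is a good positive control for protection.

6. Measure injury first. Make LDH release at 24 hours your primary endpoint, with fully lysed wells as the maximum. Add Chop and spliced Xbp1 qPCR at six to eight hours, and caspase 3/7 and BODIPY staining at 16 to 24 hours.

Repeat the rescue in at least three preparations, counting each mouse as one replicate. Hepatocytes have beta-Klotho but little FGFR1c, and much of FGF21's benefit to the liver is indirect, so a negative result is plausible. Before believing one, confirm that your protein activates ERK in differentiated 3T3-L1 adipocytes.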